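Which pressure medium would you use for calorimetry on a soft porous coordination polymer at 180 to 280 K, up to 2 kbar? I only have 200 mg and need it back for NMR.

I'd use high-purity helium. It stays fluid throughout that range, adsorbs very weakly, and pumps away without leaving anything in your NMR spectrum. Nitrogen and argon adsorb appreciably and can drive gate opening themselves. Venting may not restore the sample either: within your pressure range, hours under nitrogen can lastingly shift ZIF-4's transition and turn part of it into a dense, inactive polymorph. That may not carry over to helium or your polymer, so test a portion first.

The catch is that helium enters most open pores. You'll measure a gas-filled framework, whose transition may shift much less than under external compression, or even in the opposite direction. If you need to squeeze the empty framework, keep helium as the medium but seal the powder in a thin, collapsible indium capsule with minimal dead space. The powder stays clean, although stresses between grains can broaden peaks and damage crystals. Test the seal on a dummy first, since leaked gas can swell or burst a capsule on decompression.

Bulky silicone oils and perfluoropolyethers are the usual nonpenetrating alternatives, and suit warmer runs on expendable material. Here they risk vitrifying or freezing at the cold, high-pressure end, and are hard to wash out completely.

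For the first attempt, use 5 mg for ordinary DSC, and rescan it after a day in helium at your top pressure. If it's unchanged, commit about 50 mg to the cell if its sensitivity allows, and keep the rest untouched. Activate the powder, then weigh and load it dry, using a capsule with a fine frit for the unsealed run. Confirm that the cell and seals are rated for helium at 2 kbar and 180 K, leak test both warm and cold, and record an empty-capsule baseline. Flush several times before cooling, then work upward in steps of about 250 bar at 1 to 2 K/min, logging pressure throughout.

Repeat the first isobar at the end to check for damage. Warm to room temperature, vent slowly so the powder stays put, and evacuate it before packing the rotor. If its diffraction pattern and DSC peak temperature and area match the reserve, you can recombine them. Otherwise, treat it as a different material and use the reserve for NMR.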